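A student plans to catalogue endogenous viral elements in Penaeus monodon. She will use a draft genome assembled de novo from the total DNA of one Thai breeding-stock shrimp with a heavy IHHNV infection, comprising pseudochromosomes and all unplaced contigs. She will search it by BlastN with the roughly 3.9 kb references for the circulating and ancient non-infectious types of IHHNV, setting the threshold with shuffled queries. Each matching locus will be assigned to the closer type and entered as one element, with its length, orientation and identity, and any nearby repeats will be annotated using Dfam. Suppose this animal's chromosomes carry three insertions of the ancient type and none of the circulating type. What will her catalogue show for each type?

I'll begin with what went into the sequencer. Total DNA from this shrimp contains its chromosomes and the genomes of the virus infecting it. IHHNV is a DNA parvovirus, and although its packaged genome is single-stranded, it replicates through double-stranded intermediates, which enter ordinary sequencing libraries. In a heavy infection I'd expect abundant viral reads.

Would those survive into the draft? The assembler doesn't know which reads belong to the host, and a small, deeply covered genome should readily give a contig, possibly a concatemer or several pieces. Coverage filtering or contaminant screening could remove it, but neither is described, and she is searching all the unplaced contigs. BlastN will find a near-perfect match to the circulating reference. Shuffled queries only guard against chance similarity, so this real viral sequence will pass easily, and nothing in her rules requires it to be joined to shrimp DNA.

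I also wonder about the two related references hitting the same loci. They will, but assigning each locus to the closer type should handle that, since the types are distinct enough over any substantial alignment. The ancient insertions should be correctly labelled, although a rearranged insertion could be split into several entries if she doesn't merge neighbouring hits.

So I expect her catalogue to show the three ancient-type insertions, assuming they assembled, plus at least one false circulating-type element where the true number is zero. That entry will probably be close to full length or tandemly repeated, with very high identity, on an unplaced contig with unusual read depth and no host flanks or neighbouring Dfam repeats. She should count a locus as endogenous only when reads span convincing virus–host junctions, ideally confirmed by junction PCR, and list virus-only contigs separately as probable genomes of the infecting virus.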